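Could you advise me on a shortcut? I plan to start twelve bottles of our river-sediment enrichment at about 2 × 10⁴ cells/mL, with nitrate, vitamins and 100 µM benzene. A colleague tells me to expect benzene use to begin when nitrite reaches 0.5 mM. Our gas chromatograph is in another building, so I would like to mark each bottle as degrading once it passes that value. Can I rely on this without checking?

No, that figure comes from one enrichment in one medium, and whether it carries over to yours is unproven. In that culture, after heavy dilution, cells multiply and about 0.5 mM nitrite builds up with the benzene intact. When benzene starts to disappear, nitrite climbs more slowly. Take this as a reason to distrust early nitrite, and locate your own transition.

Add three bottles with the same inoculum and medium but no benzene. Assay nitrite colorimetrically in both sets, and regard a similar rise as background. Measure benzene by gas chromatography, together with nitrate and nitrite, in each fed bottle. Plot these against each other, because replicates can start weeks apart. Look for nitrite rising one-for-one with nitrate loss and then slowing, and confirm that benzene drops at that point.

Do not subtract 0.5 mM and convert the remainder, since that underestimates later consumption severalfold even in the original culture. Book the chromatograph, and mark a bottle as degrading only when its measured benzene falls.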